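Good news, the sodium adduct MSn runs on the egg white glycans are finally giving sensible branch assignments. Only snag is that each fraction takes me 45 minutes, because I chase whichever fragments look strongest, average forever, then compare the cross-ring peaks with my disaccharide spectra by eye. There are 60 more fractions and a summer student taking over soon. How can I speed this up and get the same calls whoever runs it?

Turn your successful runs into a fixed decision tree with numerical scoring. The strongest fragment often isn't the informative one, so fixed paths should improve the calls too. I'd aim for 10 to 15 minutes per fraction.

- For each composition, save a method containing only the MSn paths that distinguished its isomers, with fixed cleavage order, isolation widths and collision energies. A short full scan tells the student which to load.
- Set a stopping rule by reprocessing old data with 10, 20, 50 and 100 scans. Use the fewest that keep ratios within about 10%, and cap each step at three minutes.
- Export the intensities for losses of 60, 90 and 120 to a spreadsheet and calculate cosine similarity against your disaccharides. Try requiring 0.95, a lead of 0.05 over the next match and a minimum signal, then tune those limits on your solved fractions.
- Where a path removes the 3-arm last from a 3,6-branched mannose, use about 4:6:1 as the 6-linked reference, since the disaccharide's 5:3.5:1 could reject a pure isomer. Check these ratios on your trap with a known glycan. Call a 3-linkage only when loss of 90 is at least five times each of the others.
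- Run the disaccharides each morning to catch drift, and a blank after strong fractions.

Anything that fails should be marked unresolved and passed to you. Weak fractions usually need concentrating or desalting. Recheck strong ones with the cleavage order reversed. If the ratios are still intermediate for that path, they probably contain isomers and need another separation on graphitized carbon.

Before handing over, have the student run five or six solved fractions blind, including an awkward one. Wherever your calls differ, tighten the written rule before starting the sixty.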